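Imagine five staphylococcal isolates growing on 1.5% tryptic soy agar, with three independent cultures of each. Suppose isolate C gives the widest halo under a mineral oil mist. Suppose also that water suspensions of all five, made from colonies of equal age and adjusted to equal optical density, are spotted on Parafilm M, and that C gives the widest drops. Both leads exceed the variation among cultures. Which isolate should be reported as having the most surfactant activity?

Begin with what produces each number. A halo forms where surfactant around a colony alters the sprayed oil droplets, so its width, H, records how far activity extends over the agar. A drop on Parafilm M flattens as surfactant in the suspension helps it wet the film, so its diameter, D, records the activity recovered from the colony.

These are different quantities, and the largest H need not accompany the largest D. Indeed, an S. aureus strain can fall behind S. epidermidis in 24-hour halos and come out ahead in extracts of rinsed 18-hour colonies. Choosing by H is therefore risky when D is unmeasured or points elsewhere.

It follows that C leads on both counts if, for every other isolate j,

H(C) > H(j) and D(C) > D(j),

with each difference exceeding replicate error.

Here both conditions hold. The drop measurements cover the same five isolates, are replicated, and are matched for age and biomass, so there is no conflict to resolve. Report C as the most active isolate in the panel by both oil halo and drop spreading.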